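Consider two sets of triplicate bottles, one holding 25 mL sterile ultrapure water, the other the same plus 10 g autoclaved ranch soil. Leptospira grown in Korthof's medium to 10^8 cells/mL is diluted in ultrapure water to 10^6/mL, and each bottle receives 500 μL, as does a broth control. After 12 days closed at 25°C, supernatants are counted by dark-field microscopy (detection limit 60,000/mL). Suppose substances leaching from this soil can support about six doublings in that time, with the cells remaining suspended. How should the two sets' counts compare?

I'll start with the inoculum: 500 μL at 10^6/mL gives 5 × 10^5 cells in about 25.5 mL, or roughly 20,000/mL. That is a third of the detection limit, so survival alone would be invisible. Six doublings multiply it by 64, giving about 1.3 × 10^6/mL.

Could carried-over Korthof's medium feed that growth? It is diluted 100-fold and then about 50-fold, so roughly 5,000-fold overall. If fresh medium supports a few times 10^8 cells/mL, this partly spent trace could yield a few tens of thousands per mL at best. That might bring the water bottles near the limit, but nowhere near a million, and both sets receive the same amount.

I also wonder about soil debris obscuring cells, but the expected count is about twenty times the limit, and thin, hooked, motile leptospires are distinctive. Counting would have to miss about 95% of them to erase the result.

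I expect roughly 10^6 cells/mL in the soil supernatants, with the water bottles remaining below detection. I would report the water as under 60,000/mL, which cannot distinguish survival from death, and the soil count as around twentyfold or more higher, reflecting real multiplication supported by the soil.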